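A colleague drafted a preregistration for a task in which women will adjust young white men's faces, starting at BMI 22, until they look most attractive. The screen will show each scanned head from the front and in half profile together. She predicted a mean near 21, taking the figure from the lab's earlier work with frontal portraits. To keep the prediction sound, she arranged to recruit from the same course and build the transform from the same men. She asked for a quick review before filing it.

The prediction should be a little over 22. Matching the raters and transform faces buys little, since changing either tends to move the optimum only a tenth or two. Replacing frontal photographs with two-view 3D matters far more, and the apparent preference for slimming will probably disappear.

She should anchor on two-view 3D data, even from other raters, or else add about 1.4 BMI units to the portrait mean. That allowance comes from one laboratory. She can check it by having the same women adjust both formats in randomized blocks and averaging their paired differences.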